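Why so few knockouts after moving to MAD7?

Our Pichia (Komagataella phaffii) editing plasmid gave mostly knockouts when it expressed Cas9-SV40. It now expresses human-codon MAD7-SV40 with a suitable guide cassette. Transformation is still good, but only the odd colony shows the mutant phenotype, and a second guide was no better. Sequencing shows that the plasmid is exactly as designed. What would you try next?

Replace the SV40 nuclear localization signal with the one from K. phaffii Set7. The reading frame should contain the start codon, your human-codon MAD7, one C-terminal Set7 signal and a stop codon. Although SV40 is adequate for Cas9, this exchange can take MAD7 from a few percent disruption to half or more at a favorable locus.

Run the old version alongside it, because support for Set7 comes from a narrow range of conditions. If you can get other human-codon MAD7 genes, try each with both signals, as the coding sequence can shift efficiency severalfold. Recoding for Pichia is tempting, but it can leave you with few transformants and no edits. Stronger promoters and extra signal copies are not established fixes either.

For the comparison, target GUT1 with 21-nucleotide spacers beside motifs beginning with three thymines. Count the transformants, then check 40–70 random ones per construct for poor growth on glycerol. Validate the best plasmid at other genes and sequence for frameshifts. Even improved MAD7 misses many targets, so keep using Cas9 where licensing and sites allow.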